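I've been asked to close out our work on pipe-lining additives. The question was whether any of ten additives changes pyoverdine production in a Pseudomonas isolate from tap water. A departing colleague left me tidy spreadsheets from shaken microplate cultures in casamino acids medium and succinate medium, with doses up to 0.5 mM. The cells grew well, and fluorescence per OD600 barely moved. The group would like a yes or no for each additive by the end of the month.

Before I write "no" ten times, I should ask what was never varied, and that is the vessel. Pyoverdine synthesis is sensitive to oxygenation, which can be poor in shaken wells. With the controls already held low, a real inhibitor might show nothing, and it would do so very reproducibly. Support for this is slim and may not extend to our isolate, but the group wants an answer that reaches beyond plates.

My priority, then, is a set of well-aerated cultures. I'll use 100 mL Erlenmeyers containing just 10 mL of the succinate medium, shaken near 180 rpm. Nothing in the spreadsheets favors one additive, so all ten get tested at the highest screened dose that keeps growth normal.

I also need fresh plates beside the flasks, sharing their inoculum, medium, solvent, and temperature. Both formats get their own solvent controls and at least three independent starter cultures. I'll record growth curves first so that I can sample equivalent phases.

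At harvest, I'll measure OD600, spin out the cells, and read supernatant fluorescence. Some additives dissolve poorly and could scatter light, so each needs a cell-free blank. Corrected fluorescence divided by OD600 is my normalized signal.

For each additive in each format, R is that signal divided by the matching control's, and percent reduction is 100 × (1 − R). I'll put confidence intervals on R and compare formats. I'll also set the two controls side by side, since dimmer plate controls would suggest that the wells are limiting.

An additive earns "no substantial effect under these conditions" only if both intervals exclude a meaningful change. If the formats conflict, I'll present both and titrate the additive where it acts. I won't blame oxygen unless I've varied fill volume in identical flasks, ideally measuring dissolved oxygen, because mixing, dispersal, and loss to plastic remain possible.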